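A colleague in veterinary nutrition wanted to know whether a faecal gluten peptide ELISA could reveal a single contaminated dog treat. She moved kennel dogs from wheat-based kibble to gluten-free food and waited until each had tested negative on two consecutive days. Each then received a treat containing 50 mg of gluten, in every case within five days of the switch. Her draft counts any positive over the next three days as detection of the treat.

The draft's weak point is that the kibble could have produced those positives. It supplied grams of gluten, and in people such amounts are excreted intermittently, sometimes returning a week or more later after several negative days. The late concentrations resemble those from a fresh small dose. Neither two negative days nor a low reading therefore singles out the treat.

Each positive should be timed from both the last wheat meal and the treat. Borrowing the provisional human windows, at least eight days for grams and 0.5–3 days for 50 mg, they overlap in every dog. She should enter "indeterminate, possible carryover" and state that this design cannot isolate the treat.

For a repeat, she should wait at least two weeks and also require negative faeces. That interval is untested, and the sparse human evidence may not transfer to dogs. She can check by giving some dogs a gluten-free treat under identical entry rules and sampling. If their positive fraction is c and the dosed fraction is q, true detection is (q − c)/(1 − c), assuming independence.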